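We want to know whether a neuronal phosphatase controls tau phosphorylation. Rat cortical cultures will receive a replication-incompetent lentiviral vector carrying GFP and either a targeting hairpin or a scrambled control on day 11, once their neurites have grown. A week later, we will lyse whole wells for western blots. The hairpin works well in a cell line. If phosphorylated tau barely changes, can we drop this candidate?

A lysate pools transduced and untouched neurons. If a fraction f receives the hairpin and each loses a fraction k of a neuron-specific protein, the amount remaining is about 1 − fk. With half the neurons reached, even perfect silencing leaves half the protein. Any effect on tau is diluted too, so a weak response could reflect poor delivery.

In turn, f depends on particles reaching membranes. By day 11, a hyaluronan-rich matrix appears to hinder that, so loosening it should raise f above what vector alone achieves.

Dissolve hyaluronidase that morning at 90 U/mL in complete medium. Add one volume, warmed, for every two volumes of conditioned medium plus vector, putting the vector in last. Wait at least 48 hours before feeding. The resulting 30 U/mL improves coverage without detectable added death, whereas much stronger doses kill cells.

Treat both hairpin groups identically. Support for the method is modest, so check survival and baseline tau phosphorylation with and without enzyme, reducing or omitting it if either shifts. Before rejecting the candidate, measure f as the GFP-positive share of NeuN-positive cells and confirm knockdown.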